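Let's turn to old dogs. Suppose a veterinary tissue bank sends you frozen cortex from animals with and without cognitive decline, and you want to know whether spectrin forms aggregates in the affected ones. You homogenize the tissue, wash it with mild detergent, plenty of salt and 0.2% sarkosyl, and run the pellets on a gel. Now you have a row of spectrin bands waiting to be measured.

Make a harsher pellet, and show that it has lost its actin but kept a known aggregate before you use it to judge aggregation. Why? Healthy spectrin holds on to actin, and your washes can leave that whole network behind. If disease loosens the network, your band may fade even while a small aggregated pool grows. So take spare cortex through Triton, dense sucrose, salt with DNase, and 0.5% sarkosyl. If you still see actin, wash harder. If your known aggregate disappears, back off. Once both checks pass, compare your dogs.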